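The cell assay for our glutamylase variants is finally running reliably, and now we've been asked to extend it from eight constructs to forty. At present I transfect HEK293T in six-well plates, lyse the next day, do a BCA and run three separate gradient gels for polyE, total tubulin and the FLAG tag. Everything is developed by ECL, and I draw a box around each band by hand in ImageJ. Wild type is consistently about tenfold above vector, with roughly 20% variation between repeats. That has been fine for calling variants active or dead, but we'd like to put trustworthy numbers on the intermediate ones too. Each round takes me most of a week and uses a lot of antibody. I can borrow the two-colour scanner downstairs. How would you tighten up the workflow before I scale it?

I'd move to one fluorescent blot, which gives better linearity than ECL. Detect rabbit polyE at 800 nm and mouse α-tubulin at 700 nm, adding mouse FLAG if your enzyme runs clear of tubulin.

Check what you're boxing. TTLL11, if that's your enzyme, also glutamylates an unidentified protein between α- and β-tubulin, which can make variants with poor microtubule binding look active on tubulin. Gradient gels may merge these bands, so use 10% gels (74:1 acrylamide:bis, pH 9, Sigma L5750 SDS), locate both tubulins by antibody and exclude the middle band. Other enzymes may differ, so check yours once.

Transfect in 24-well plates, lyse directly in 100 µL sample buffer and skip the BCA. Use 26-well gels, reuse the primaries and save an ImageJ box template.

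Put vector, wild type and a shared reference lysate on every gel. Report vector-subtracted polyE/tubulin relative to wild type from three independent transfections. Show FLAG alongside, since activity may not scale with expression.

First, validate with your existing eight constructs, a lysate dilution series and a wild-type DNA titration. Choose a dose below the polyE plateau, or intermediate variants will look fully active.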